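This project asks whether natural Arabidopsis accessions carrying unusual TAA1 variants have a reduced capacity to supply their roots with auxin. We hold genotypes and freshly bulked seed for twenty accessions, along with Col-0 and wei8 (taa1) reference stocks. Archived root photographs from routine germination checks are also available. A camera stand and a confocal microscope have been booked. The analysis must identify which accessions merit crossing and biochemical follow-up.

The visible severity of a weak auxin deficiency depends heavily on plate orientation and light history. On horizontal plates, wei8 looks normal or somewhat short-rooted. On vertical plates given three dark days and four in continuous light, it develops the severe directional and meristem defects usually attributed to wei8 tar2. We will therefore collect new data, since the archived photographs could make deficient accessions appear healthy.

**Growth.** Each replicate plate will carry a row of Col-0, wei8 and test seed on MS with 1% sucrose and about 1% agar. After three days at 4°C and two hours of light, plates will spend three days in darkness at about 22°C, then four under continuous light. They will remain vertical for all seven days.

**Outcomes.** We will photograph undisturbed roots, trace their lengths, and calculate the vertical growth index as downward base-to-tip distance divided by root length. Values fall below one as roots stray. Confocal images of propidium iodide-stained tips will provide meristem size and the proportion degenerated.

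**Validity.** Analysis will proceed only if Col-0 grows downward with intact tips and wei8 shows clear misdirection and degeneration. Failing that, we will test orientations and light schedules on these two stocks and repeat under the most discriminating combination. We will also estimate the size and penetrance of the enhancement using horizontal control plates, because existing evidence is mostly images of a single mutant from a single group.

**Interpretation.** Accessions will be compared with the controls sharing their plates. Those consistently impaired will undergo rescue tests or auxin measurement, using identically grown tissue, because altered transport or signaling could produce similar roots. Degeneration alone will not be read as evidence of a second defective locus. Normal roots will not exclude variants that respond differently or act in other tissues or stages.

**Reporting.** Every figure will specify orientation and light history, and a milder condition will illustrate baseline development.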